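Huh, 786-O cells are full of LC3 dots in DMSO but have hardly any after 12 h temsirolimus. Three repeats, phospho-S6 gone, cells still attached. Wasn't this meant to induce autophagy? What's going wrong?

Probably nothing is going wrong. 786-O cells have high basal autophagy, and dots show the balance between formation and clearance. If temsirolimus speeds clearance more than formation, dots and LC3-II fall even as flux rises. This is plausible by 12 hours at high doses, though lower doses or earlier times may give the familiar rise. Losing phospho-S6 confirms the drug is active, but doesn't prove induction.

To find out, repeat DMSO and temsirolimus at 2, 6 and 12 hours, each with and without 100 nM bafilomycin A1 for the final 2 hours. Add a pair with 40 µM chloroquine for the full 12 hours, which should prevent the loss if it's lysosomal. Watch viability, as the combination can kill cells. Stain as before and blot LC3-II and p62 in parallel, trusting the blot where dots saturate.

- If bafilomycin adds more dots and LC3-II in treated cells than in DMSO, flux is up and rapid clearance explains your images.
- If that increase appears only early, you were imaging after the peak or after LC3 ran low, so use the earlier time.
- If accumulation is never greater than in DMSO, there's no evidence of induction. Rapalogs inhibit mTORC1 incompletely, and S6 is particularly sensitive, so compare with 250 nM Torin 1 and check phospho-ULK1 Ser757.

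If the DMSO dots barely increase with bafilomycin, they may be slowly cleared structures or aggregates, especially if you're overexpressing GFP-LC3. Check endogenous LC3 after cold methanol fixation, with a LAMP1 co-stain. Keep density and feeding matched too, as crowded controls in spent medium can gain dots. If it's still ambiguous, mCherry-GFP-LC3 will show delivery to lysosomes.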